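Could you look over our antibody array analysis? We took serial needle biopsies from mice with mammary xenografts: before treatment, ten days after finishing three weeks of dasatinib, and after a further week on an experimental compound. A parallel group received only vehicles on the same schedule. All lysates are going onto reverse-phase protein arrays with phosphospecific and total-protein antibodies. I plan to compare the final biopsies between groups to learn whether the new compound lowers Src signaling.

That comparison could credit your compound with dasatinib's effect. Following weeks of dasatinib, Src family kinases and their substrates can stay underphosphorylated for one to three weeks, long after plasma clearance. Your final biopsy, at day 17, falls within that window, whichever instrument reads it. I suggest this plan.

1. Analyze the day-ten biopsies first, expecting suppression. Include validated antibodies for the Src family activation site, substrates such as CDCP1 and protein kinase C delta, and other targets such as ephrin receptors.
2. Divide each phosphosignal by its total protein. Avoid centering on the phosphoantibody panel, much of which may fall together.
3. At each time, calculate log2(treated value / mean vehicle value), then follow each mouse across its biopsies.
4. If the sites are already low at day ten, treat the final comparison as confounded. Resumed growth would not demonstrate recovery.
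5. To isolate the compound's effect, add a group given dasatinib followed by vehicle, or test the compound in previously untreated mice.

The recovery curve has not been mapped, so use timed biopsies to choose any future gap between drugs.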